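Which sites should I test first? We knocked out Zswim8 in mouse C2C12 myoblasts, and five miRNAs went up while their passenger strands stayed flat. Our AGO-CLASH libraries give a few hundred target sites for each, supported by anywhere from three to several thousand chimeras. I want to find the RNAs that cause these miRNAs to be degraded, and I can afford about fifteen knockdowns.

That thousandfold spread in counts mostly reflects expression, binding and ligation efficiency. Ordinary targets supply most chimeras, so a site with three reads could be your trigger. Degradation usually needs extensive pairing to the miRNA's 3′ end, and you should select for that.

Extend each peak about 10 nucleotides upstream and predict the duplex. Keep UTR and noncoding RNA sites with a perfect seed match, no more than seven consecutive mismatches after the seed, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Both the seed match and the 3′-pairing segment need positive vertebrate phyloP scores.

Now run RNAhybrid with only the miRNA's 3′ region, and take the three sites per miRNA with the most negative energies. Screen them by CRISPR interference, requiring two guides to raise the miRNA but not its passenger. Confirm hits by deleting the site, with and without ZSWIM8.

Expect most candidates to fail. Experience differs between labs, so first check that your script puts known triggers near the top for their miRNAs.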